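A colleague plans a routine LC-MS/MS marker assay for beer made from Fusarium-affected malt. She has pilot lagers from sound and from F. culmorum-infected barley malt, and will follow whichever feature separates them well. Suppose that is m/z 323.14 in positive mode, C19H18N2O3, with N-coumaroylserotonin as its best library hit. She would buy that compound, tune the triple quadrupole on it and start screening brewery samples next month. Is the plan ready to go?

The plan needs a check before any transition is fixed. In small-scale lager from barley heavily inoculated with F. culmorum, this elevated feature is not N-coumaroylserotonin. It has the same formula and a similar spectrum, but it elutes apart from the standard and gives an acyl ion at m/z 131.05 where the standard gives 147.04. A transition detects only molecules that yield the chosen fragment, so 323.1 → 147.04 could perform beautifully on her calibrants and miss her marker.

She should record MS/MS of 323.14 in the infected-malt extract, with and without a spike of the standard, and compare retention and the acyl ion. Whether the mismatch extends to commercial beer is not established, so a brewery sample containing the feature needs the same comparison.

If the native peak matches in retention and diagnostic fragments, she can tune on the standard. If it elutes separately and gives 131.05, she should report a putative oxygenated cinnamoyl-serotonin derivative and first try 323.1 → 131.05. That transition's sensitivity and selectivity are unproven, so her next job is to run it on both pilot lagers before booking the screen.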